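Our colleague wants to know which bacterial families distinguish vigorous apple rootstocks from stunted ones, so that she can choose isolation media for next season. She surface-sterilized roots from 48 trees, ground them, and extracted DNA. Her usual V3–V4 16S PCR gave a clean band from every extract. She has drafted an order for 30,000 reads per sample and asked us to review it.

Those bands could be almost entirely apple organelle DNA, leaving too few bacterial reads to rank families. She should first sequence a few extracts using chloroplast-discriminating V5–V7 primers (799F/1193R), removing the longer mitochondrial product by size. Labs report mixed results, from almost no host reads to over 90%, so she must classify her own. If apple still dominates, she should add blocking oligos to the first PCR, matched to the rRNA genes of whichever organelles appear and capped with 3′ C3 spacers. She should confirm the gain by sequencing before ordering.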